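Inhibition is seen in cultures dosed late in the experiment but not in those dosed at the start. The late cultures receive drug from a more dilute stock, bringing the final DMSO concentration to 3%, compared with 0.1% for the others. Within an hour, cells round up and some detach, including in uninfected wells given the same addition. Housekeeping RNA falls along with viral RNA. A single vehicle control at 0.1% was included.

The late inhibition is almost certainly DMSO toxicity. Uninfected cells are damaged too, and housekeeping RNA falls with viral RNA, so there is no evidence of a specific late antiviral effect. The 0.1% vehicle cannot control for a 3% addition.

Repeat using the concentrated stock at every time point, with 0.1% DMSO throughout and a matched vehicle for each addition. If pipetting volumes are too small, predilute in warm medium just before use. Measure viability in parallel uninfected wells, and include a known inhibitor.

To confirm the cause, give uninfected cells 3% DMSO alone and look after an hour. If they stay healthy, suspect the dilute stock and remake it. If inhibition disappears at matched solvent, the drug is inactive at that dose.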